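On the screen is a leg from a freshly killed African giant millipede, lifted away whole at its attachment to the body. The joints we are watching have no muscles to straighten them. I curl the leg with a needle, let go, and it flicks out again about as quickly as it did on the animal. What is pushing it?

Cut off the coxa, the narrow basal segment, and curl it again. That segment appears to keep hemolymph inside, so even a detached leg can be pressurized by bending. Expect the flick to become a crawl lasting seconds. Then isolate one joint, leaving both neighboring segments cut open. If it stays bent, extension was probably mainly hydraulic. A true spring, like a stone centipede's ventral joint membrane, keeps working after isolation. The evidence is slim and scissors do damage, so confirm by measuring torque across angles at known pressures.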